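Recording the sodium channel Nav1.9 as the voltage steps back down is meant to measure a brief resurgent current, produced by accessory proteins. I read that a slower current develops even without those proteins, probably because channels recover and reopen. Taking the largest current in the whole step can therefore find resurgence where there is none.

My note on this is that a readout which accepts two processes will flatter whichever one I name it after.

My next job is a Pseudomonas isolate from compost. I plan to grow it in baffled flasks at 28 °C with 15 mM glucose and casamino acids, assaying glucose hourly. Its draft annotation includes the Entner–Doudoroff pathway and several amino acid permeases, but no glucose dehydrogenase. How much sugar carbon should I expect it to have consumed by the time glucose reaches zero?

The tempting answer is 90 mmol/L, but disappearance also accepts two processes. Uptake is my resurgent current, and the unwanted contribution would be oxidation to gluconate, which leaves all six carbons outside the cells. So 90 is only a ceiling, and I could declare the sugar exhausted with most of its carbon still there. The channel currents can be separated by choosing an early window, whereas oxidation and uptake may run together. I need a chemical distinction.

I can't rely on the annotation. Burkholderia with no assigned glucose dehydrogenase can turn most of its glucose into gluconate and consume it later. For my isolate this is a suspicion, which a time course will settle. I'll run proton NMR with an internal standard on fresh medium and supernatants, sampling closely around glucose depletion. Carbon consumed will be six times the fall in glucose plus gluconate plus any 2-ketogluconate.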